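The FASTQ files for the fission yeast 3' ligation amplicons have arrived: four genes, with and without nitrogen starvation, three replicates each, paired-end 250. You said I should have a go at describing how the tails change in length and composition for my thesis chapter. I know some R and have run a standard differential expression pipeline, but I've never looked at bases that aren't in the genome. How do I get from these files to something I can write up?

Aim for a table with one row per molecule, giving sample, gene, tail length and tail composition. Extract tails directly from the reads, because aligners clip or discard non-genomic bases.

1. Confirm the library layout, including which read starts at the linker and whether there is a unique molecular identifier (UMI). A reverse transcription primer ending in Ts undercounts terminal Us.
2. Run FastQC, extract any UMIs, and use cutadapt to require and remove the linker. Leave quality and poly(A) trimming off, since both erase tails.
3. In R, use ShortRead and Biostrings to assign genes by primer and adjoining sequence, orient reads to the sense strand and collapse UMI duplicates.
4. Locally align each read to its PomBase gene sequence, including downstream DNA because cleavage sites vary. The unmatched 3' remainder is the tail. Count ambiguous junction As as genomic.
5. Record A length, terminal Us (read as Ts) and other additions, with their positions. Keep tailless reads as their own category.
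6. Plot length distributions per replicate, and uridylation against length.
7. Compare replicate medians and logit-transformed uridylated fractions using limma, correcting for multiple testing. Your n is three, however many reads you have.

Start by inspecting fifty reads from one sample by eye, then check that your script agrees. In the chapter, emphasise differences between conditions, since PCR favours short tails and long homopolymers produce length errors and false substitutions.

Amplicons may also overstate U at the start of the tail, and replicates would share that bias. If you see Us there, check their position and frequency in ribodepleted RNA-seq reads spanning the junction, from matching conditions. Until confirmed, report them as an amplicon observation that may be technical.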